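A cell can manufacture a molecule perfectly and still fail to put it where it works. Experiments then record the consequences of a missed delivery as properties of the molecule.

Users of Cas13, an enzyme steered to RNA by short guides, meet this when their guides are made from the standard U6 promoter. Most remain in the nucleus, away from cytoplasmic targets, and seem ineffective until expressed in an exportable form.

Sensor builders meet it with a two-part fluorescent detector for the metabolite NADPH. Joined by a long tether, it works in a tube but will not accumulate in mitochondria or chloroplasts. Shortening the tether solves this, although the reason is unknown.

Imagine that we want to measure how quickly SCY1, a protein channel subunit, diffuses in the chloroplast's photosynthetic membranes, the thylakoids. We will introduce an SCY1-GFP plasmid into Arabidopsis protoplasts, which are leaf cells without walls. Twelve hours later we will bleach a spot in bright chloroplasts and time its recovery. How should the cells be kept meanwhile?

Brightness shows production, just as it does for the sensor. The holding area, equivalent to the guides' nucleus, is the stroma, the fluid around the thylakoids. Protein stuck there would yield a recovery time that says nothing about membrane diffusion.

No analogy could supply the fix, which here is illumination. After the traditional dark incubation SCY1-GFP is stromal, while in light it reaches thylakoids, probably because they then have a stronger proton gradient. Grow the plants with their 12-hour day scheduled to cover the incubation, and keep the cells under those lamps at 22 °C. Use a darkened plate as the undelivered reference, and bleach lit cells after confirming that GFP overlaps chlorophyll.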